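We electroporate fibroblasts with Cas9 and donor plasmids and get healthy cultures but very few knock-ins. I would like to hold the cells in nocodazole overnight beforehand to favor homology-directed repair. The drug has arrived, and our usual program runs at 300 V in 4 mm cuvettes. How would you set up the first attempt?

Most people would arrest the cells and reuse their program, but overnight nocodazole leaves fibroblasts so fragile that 300 V can kill most. Arrest for 15 hours, start with two 10 ms pulses at 250 V, and compare nearby voltages for live transfected yield.

Pretreatment barely improves knock-in, so also try untreated cells on your usual program with 70 µg/ml nocodazole in the cuvette, then plate drug-free. Apparent knock-in may roughly quadruple. Evidence is limited to one reporter system and other labs' results are mixed, so check against matched DMSO and sequence both junctions.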